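A structural biologist would expect tough collagen to withstand resin embedding better than delicate muscle filaments. In Technovit 9100, however, collagen's X-ray peaks can disappear while filament peaks survive at smaller spacings. The mechanism is unknown. When preparation changes which signals survive, further scans simply repeat the distortion.

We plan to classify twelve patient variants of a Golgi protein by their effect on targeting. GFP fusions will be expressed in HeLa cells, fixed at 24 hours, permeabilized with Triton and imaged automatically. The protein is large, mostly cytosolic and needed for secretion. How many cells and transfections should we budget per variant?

Here too, treatment precedes measurement and may affect two components differently, creating a bias that replication cannot remove. Fixation and Triton take the resin's place, and the components are free and Golgi-bound protein. A variant that has lost most of its targeting can look normal, probably because extraction leaves only its bound remnant. It might then be classed as harmless, even on a plate where other variants look dispersed. Processing can also make a correctly targeted variant look defective.

Laboratories report mixed outcomes, so budget first for comparing every variant live and processed. Allow 20–30 living cells each across independent transfections, at near-endogenous expression. Define the Golgi with a separate marker, subtract background, and divide Golgi GFP by whole-cell GFP. Classify each variant by that live fraction relative to wild type, whose own share may be small.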